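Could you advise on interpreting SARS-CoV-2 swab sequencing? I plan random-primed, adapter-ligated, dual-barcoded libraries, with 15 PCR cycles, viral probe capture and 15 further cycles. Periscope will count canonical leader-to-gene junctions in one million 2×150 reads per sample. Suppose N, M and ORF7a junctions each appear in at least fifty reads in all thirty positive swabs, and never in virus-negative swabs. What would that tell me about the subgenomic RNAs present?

The readout responds to reads in which the viral leader adjoins sequence at a known gene-start regulatory site. In the genome these segments lie more than 25 kilobases apart for M, ORF7a and N, so an ordinary genomic fragment cannot give this signal. Discontinuous transcription produces exactly these joins.

Library preparation could also join unrelated fragments, and virus-negative swabs cannot test for that because they contain no viral material to join. If subgenomic RNAs were absent, however, ligation chimeras would scatter across thousands of positions, with few joining the leader's end to a canonical site. Template switching could favour the shared regulatory sequence, but that homology is short, and switching should also produce body-to-body and other noncanonical joins. Capture enriches molecules without covalently joining them. Artefacts would have to hit the same three junctions at fifty or more reads per million in every sample, which is much less plausible than detecting RNAs that infected cells routinely make. A look at the breakpoint distribution would readily confirm this.

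Thirty PCR cycles could turn a few molecules into fifty reads, particularly in weak swabs. That could substantially distort abundance, so distinct fragment ends should be counted, but duplication cannot explain the original junction recurring across thirty samples. Cross-sample contamination is also an unlikely explanation, given dual barcodes and clean negatives processed alongside.

The result would therefore be good evidence that canonical N, M and ORF7a subgenomic RNAs are present in all thirty positive swabs, and that viral transcription occurred in the cells from which the material came. Counts would be only approximate measures of relative abundance, and short reads would not establish that the transcripts are intact. Because these RNAs can persist in membranes and cell debris, their detection would not by itself demonstrate ongoing replication or infectiousness at sampling.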